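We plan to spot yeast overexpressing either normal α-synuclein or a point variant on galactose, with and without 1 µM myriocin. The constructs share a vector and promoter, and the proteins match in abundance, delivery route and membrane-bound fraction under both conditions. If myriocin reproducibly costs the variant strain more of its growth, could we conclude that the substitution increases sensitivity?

Your design resembles those in which the mere burden of a protein is mistaken for its particular action. In fly clock cells, even unrelated overexpressed proteins can shift activity between day and night, possibly through such a burden. But that mistake requires a comparison group carrying less of the burden.

In yeast short of sphingolipids, the burden is membrane cargo. Even harmless GFP forms puncta and can turn toxic when anchored to the plasma membrane, while soluble GFP is unaffected. Claims that α-synuclein is special therefore need an anchored control.

Your two proteins, however, load the membrane equally, so load cannot explain a difference between them. Go ahead, divide treated by untreated growth at three days, and if the variant's ratio is lower, conclude that the substitution increases sensitivity.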